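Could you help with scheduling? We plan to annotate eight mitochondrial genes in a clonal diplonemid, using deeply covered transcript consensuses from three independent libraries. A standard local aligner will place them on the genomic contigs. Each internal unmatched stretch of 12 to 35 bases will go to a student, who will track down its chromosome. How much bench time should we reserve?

Sequencing error is the obvious worry, but deep consensuses from independent libraries should remove random miscalls.

Your workload, though, rests on treating one missing signal as a missing object. A test tied to a particular signature overlooks variants that lack it. Some peptide fibrils, for instance, contain β-sheets yet give no X-ray peak at the customary 4.8 Å, possibly because they pack obliquely.

Your signature is near identity between RNA and DNA. Diplonemids often erase it at module ends through dense A-to-I and C-to-U editing. Modules then look too short, and students may be sent after mini-modules that are really the ends of pieces you already have.

So book the bench after reviewing each gap. Take the genomic sequence following the upstream match and preceding the downstream one, somewhat more than the gap length, in transcript orientation. Recode G as A and T as C in both DNA and cDNA, and extend without gaps. Restore the letters and confirm that differences run from genomic A to G or C to T. Enlarge the modules that fit, and consider leftover junctional T runs as appended uridines. Reserve time only for stretches still unassigned after an equally tolerant search of all contigs and raw DNA reads.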